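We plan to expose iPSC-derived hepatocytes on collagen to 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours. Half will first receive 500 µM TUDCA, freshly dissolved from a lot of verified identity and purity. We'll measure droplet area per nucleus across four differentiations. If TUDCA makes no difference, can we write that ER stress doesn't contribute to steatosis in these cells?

**Best answer:** A bad bottle is the usual suspect after a negative result, but fresh solutions of verified material cover that. The weak point is inferring that a mechanism is absent from one attempt to block it under intense stimulation. Other inputs can sustain much of the response, and a fixed dose of protection may be inadequate to the challenge.

At your load, fatty acids alone give nearly three fifths of the final signal, so even perfect reversal of thapsigargin would leave fatty cells. That arithmetic doesn't explain a total loss of rescue, and the idea that the chaperone is swamped remains untested. Either way, your sentence could deny a contribution that is really there.

TUDCA can be ineffective at 200 µM palmitate while lowering lipid in the same cells at 0–50 µM. You could therefore report only that it failed in your cocktail.

To say more, run 0, 50, 100 and 200 µM palmitate, retaining the oleate and naming the lowest two as primary comparisons. Pair each thapsigargin condition with fatty acids alone to measure what the stressor adds, and test both with TUDCA. Check CHOP and spliced XBP1 at about 4 hours, since unchanged lipid means little unless TUDCA lowers these. If rescue appears only at low loads, report support for an ER stress contribution at those loads, acknowledging TUDCA's other actions.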